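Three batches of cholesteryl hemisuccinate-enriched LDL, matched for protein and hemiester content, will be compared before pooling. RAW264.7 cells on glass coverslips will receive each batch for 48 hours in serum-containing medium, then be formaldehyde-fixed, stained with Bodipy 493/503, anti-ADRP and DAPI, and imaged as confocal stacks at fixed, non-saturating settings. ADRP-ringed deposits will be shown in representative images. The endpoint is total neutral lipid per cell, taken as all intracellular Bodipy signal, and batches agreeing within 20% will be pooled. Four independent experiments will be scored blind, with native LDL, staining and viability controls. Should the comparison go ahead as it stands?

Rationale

The comparison must show whether three preparations load macrophages similarly enough to be combined. The main interpretive question is what Bodipy 493/503 will label. Cholesteryl hemisuccinate can accumulate in lysosomes and impair their processing of LDL, so bright deposits may be lipid-laden lysosomes as well as cytoplasmic droplets, and the dye cannot distinguish them. That would undermine a claim about droplet formation. Here, however, the endpoint is all intracellular neutral lipid, to which both compartments properly contribute. The ADRP images are illustrative and do not select what is counted, so a lysosomal marker would not alter the pooling decision.

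Signal could also arise from something other than batch-driven loading. Serum supplies lipoproteins and fatty acids, and stressed macrophages accumulate lipid of their own. The medium is common to all conditions, though, while the native LDL and viability controls show how much loading is attributable to enrichment and whether toxicity accompanies it. Autofluorescent material is covered by the staining controls, and confocal stacks allow particles stuck to the surface to be largely separated from internal deposits.

Agreement might be artificial if the measurement were compressed. Detector clipping is excluded by the non-saturating settings, and whole stacks avoid undercounting in thicker cells. Uptake could approach a plateau by 48 hours, but the batches are already matched for protein and hemiester, leaving little scope for a large hidden difference in dose. The test then asks directly whether matched material produces a matched cellular load.

Finally, permeabilisation for ADRP staining can extract some lipid. Formaldehyde fixation preserves deposits reasonably well, and any modest loss under a shared protocol should affect chemically matched batches alike. Four independent, blindly scored experiments provide a reasonable basis for applying a practical 20% tolerance.

None of these considerations is likely to make materially different batches appear interchangeable on the stated endpoint. The comparison can go ahead as it stands, with good confidence, and batches that agree within 20% should be pooled.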